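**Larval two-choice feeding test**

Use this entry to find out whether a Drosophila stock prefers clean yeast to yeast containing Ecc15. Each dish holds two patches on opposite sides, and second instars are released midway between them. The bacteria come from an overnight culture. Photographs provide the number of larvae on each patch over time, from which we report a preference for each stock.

1. Pour the dishes with LB agar. This matters most, because stationary-phase Ecc15 apparently needs nutrients from below to produce its deterrent. Yeast cannot substitute. Plain agar looks like the fairer background, but it can leave larvae with nothing to reject.
2. Stir 100 µL of bacteria at OD600 200 in PBS into 0.5 g of yeast, which gives a fast-acting dose. Add PBS alone to the clean yeast to match moisture.
3. Deposit 100 µL of each and wait 30 minutes at room temperature so that the cells can draw on the plate. This wait works, although the minimum is unknown.
4. Release at least 40 rinsed larvae and keep them dark to exclude light preferences.
5. Photograph at 20 and 120 minutes, since larvae enter contaminated food before rejecting it. Calculate preference as (clean − contaminated)/(clean + contaminated).
6. Test heat-killed cells and harmless E. coli at equal density on LB to check specificity. Neither should repel.
7. Repeat on LB any test that showed no preference on plain agar, because the cue may have been absent.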